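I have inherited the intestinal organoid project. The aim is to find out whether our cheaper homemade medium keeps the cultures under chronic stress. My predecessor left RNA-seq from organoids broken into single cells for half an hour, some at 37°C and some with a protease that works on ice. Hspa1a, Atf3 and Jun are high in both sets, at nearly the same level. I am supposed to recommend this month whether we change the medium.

Most people would take the iced sample as the truth, see that it matches the warm one, and blame the medium. But chilled cells still transcribe. They can switch on heat shock genes and add a response peculiar to cold, and anything both digests induce cancels when I compare them. Support for this comes from one system, so I need to measure it in organoids. For now, the origin of these transcripts is unresolved.

I will repeat both digests in replicate with 10 mM 4-thiouridine, keeping them dark for the 30 minutes. Unlabeled digests will give me the background and show whether the reagent shifts expression. I also need whole organoids labeled for 30 minutes and lysed directly, since transcripts that the medium keeps inducing will take up label too.

After iodoacetamide treatment and sequencing, I will mask variants and divide each gene's T-to-C conversions by its sequenced T bases. Rates five standard deviations above the gene average make my shortlist. Any that label strongly only in digests point to our handling.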